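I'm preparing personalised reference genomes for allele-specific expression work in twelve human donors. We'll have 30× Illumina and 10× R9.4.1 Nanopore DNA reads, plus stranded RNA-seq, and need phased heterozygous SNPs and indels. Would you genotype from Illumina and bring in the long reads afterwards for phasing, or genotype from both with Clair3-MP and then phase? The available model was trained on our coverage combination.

Your second route lets a low-precision source revise decisions that a high-precision source can make unaided. With only a few observations, its errors don't average away, and they can turn clear cases into ambiguous ones. Being valuable for one task doesn't make a dataset helpful for every task.

Long reads are good at linking alleles along a chromosome. At 10×, however, R9.4.1 reads give contradictory accounts of indels in homopolymers and tandem repeats. Wrong genotypes would be written into your references, and a homozygous site miscalled as heterozygous could look like expression from only one allele.

I'd take the first route. Joint calling at your depths can yield about three times the error of Illumina alone, with indels most affected, and a matching model is no guarantee against it. Combining becomes attractive with Illumina under about 15×, or with Nanopore near 30× if SNPs or duplicated genes are the priority.

This doesn't show up in every lab's hands, so try both routes on a truth sample outside the training set, downsampled to 30× and 10×. Compare SNP and indel F1 separately, including in repeats. Unless joint calling wins, fix the genotypes from Illumina and use Nanopore only to phase them.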